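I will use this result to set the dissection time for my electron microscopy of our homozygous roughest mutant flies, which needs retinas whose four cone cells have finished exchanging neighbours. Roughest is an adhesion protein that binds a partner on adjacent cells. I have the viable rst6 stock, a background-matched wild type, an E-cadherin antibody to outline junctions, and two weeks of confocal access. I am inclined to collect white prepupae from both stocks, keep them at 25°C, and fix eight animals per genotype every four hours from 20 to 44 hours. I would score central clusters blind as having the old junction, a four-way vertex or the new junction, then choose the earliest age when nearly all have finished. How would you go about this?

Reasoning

Choosing the earliest age when nearly all clusters have finished assumes that the mutant eventually gets there. Normally the anterior and posterior cone cells lose their contact, and the polar and equatorial cells form a new one. Roughest binds Hibris, and this adhesion system helps organise both the cone cell contacts and the surrounding pigment cells that constrain them. Cadherins and residual Roughest function may carry many rst6 clusters through, but others could stall at the vertex or slip back. In fixed tissue, those would look just like clusters that are merely late. Completion could then level off well short of your criterion, and waiting longer would not help.

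Disordered packing could also make an old junction look new, since the two arrangements are essentially the same shape turned through a right angle. However, a cluster would need a large rotation to fool you, and E-cadherin also outlines the primary pigment cells as local landmarks. I would not change the method for that.

Staging and sampling concern me less. White prepupae fix age to within about an hour, well inside your four-hour spacing, and central clusters limit regional differences. Eight animals per age should reveal the trend, provided you calculate proportions per animal. But seven ages and two genotypes mean 112 dissections, which could use up your confocal access before you discover that no suitable age exists.

Incomplete exchange is a substantial risk, though I cannot say how many clusters it will affect. Collect your series, but image the 40 and 44 hour animals of both genotypes first. If the mutants are nearly all finished, work backwards to the earliest such age. If they have levelled off below a completed wild type, dissect at the start of that plateau and confirm the new junction in each cluster in apical electron microscopy sections, describing those clusters as the subset that completed the exchange.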